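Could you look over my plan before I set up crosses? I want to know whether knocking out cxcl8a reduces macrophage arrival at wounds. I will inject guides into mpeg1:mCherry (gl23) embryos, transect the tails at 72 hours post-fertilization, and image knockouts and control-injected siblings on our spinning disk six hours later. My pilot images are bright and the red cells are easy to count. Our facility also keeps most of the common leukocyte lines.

The most important change is to put a neutrophil reporter in the same larvae. The gl23 transgene marks a subset of neutrophils along with macrophages. Because Cxcl8a attracts neutrophils, your knockout could lower the red count even if every macrophage arrived normally. Losing the red neutrophils alone could remove something like a quarter of it.

Here is how I would run the experiment.

1. Cross gl23 to mpx:GFP (i114), inject those embryos, and keep larvae with both reporters. Save some siblings with only one.
2. Use those siblings to fix detection thresholds and check that neither channel leaks into the other.
3. Six hours after transection, collect red and green stacks spanning the entire tail thickness.
4. Count between the end of the caudal vascular loop and the wound margin in every fish.
5. Work in single slices, since projections merge cells lying above one another. Tally red-only cells as R, green-only cells as G, and cells with both colors throughout one outline as D. A red cell that merely contains green inclusions belongs in R.
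6. Compare genotypes using **macrophages = R** and **neutrophils = G + D**, with one value per larva.
7. Give D/(R + G + D) for each genotype. D/R tells you how far a red count would have overshot.

Do not assume that the D cells are macrophages that ate neutrophils. Their green signal fills the cytoplasm instead of sitting in phagosomes. A brief movie should show them to be rounder, faster and straighter-moving than red-only cells.

Expect roughly one labeled cell in seven to be D in controls, but rely on your own measurement, because that estimate has little independent confirmation. If R does fall in the knockouts, confirm it with a csf1r reporter, ignoring the labeled pigment cells.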